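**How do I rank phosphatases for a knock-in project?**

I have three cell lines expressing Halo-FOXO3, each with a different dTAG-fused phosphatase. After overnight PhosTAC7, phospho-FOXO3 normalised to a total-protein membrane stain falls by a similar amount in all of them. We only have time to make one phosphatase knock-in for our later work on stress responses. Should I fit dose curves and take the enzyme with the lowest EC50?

**Accepted answer:** Those curves might rank how readily each line loses FOXO3. A membrane stain corrects for loading but cannot tell you how much fusion remains. PhosTAC7 belongs to the chloroalkane bridges, which work on some Halo substrates but deplete others without measurable phosphate removal. I can't predict which applies to yours.

Reprobe for total FOXO3. Plot the full fusion signal over the stain to track abundance, and phospho-signal over total fusion to track phosphorylation. For each candidate, run the same doses with an equally expressed inactive mutant and a dTAG-only control. Rank only those enzymes whose activity is required for a compound-dependent fall in the second ratio. If FOXO3 vanishes in the controls too, attribute that loss to the compound.

Should all you see be depletion, don't discard any candidates yet. PPP2CA, for instance, can look ineffective against TFEB-Halo but acts quickly on TFEB through a non-covalent bromoTAG-dTAG bridge. Make bromoTAG-FOXO3, titrate BDPIC around 100 nM for two hours, and redo the controlled ranking. Commit to the knock-in once the pairing is validated for FOXO3 itself.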